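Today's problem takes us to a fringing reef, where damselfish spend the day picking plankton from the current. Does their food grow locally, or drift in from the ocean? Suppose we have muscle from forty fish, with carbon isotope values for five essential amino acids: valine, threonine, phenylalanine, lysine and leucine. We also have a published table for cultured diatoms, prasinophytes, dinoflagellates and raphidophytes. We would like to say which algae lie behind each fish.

You will be tempted to keep the shared columns and trust the published separation. But look at the column you would discard. It is isoleucine, and without it diatoms and prasinophytes overlap. Reef zooplankton can resemble diatoms while offshore zooplankton resemble prasinophytes, so there goes our question.

Is five simply too few? No. Leave out lysine instead, and all four groups still separate. What counts is which five you have.

So before touching the fish, test the cultures. Subtract each culture's six-acid mean from its values, fit a linear discriminant analysis, and predict each culture with that culture held out. Repeat with our five, using the five-acid mean. Now count the diatoms called prasinophytes, and the reverse, because overall accuracy can hide one failed pair. You need your own count, since this overlap is known from just one library.

If the pair merges, we measure isoleucine in the fish or combine the two sources. And if we combine them, we admit that the label cannot distinguish reef food from ocean food.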